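How much does a knockdown really remove? I've been reading about Sec22b, which is depleted in immune cells to stop deliveries from the endoplasmic reticulum. A class of endosomes can nearly vanish too, possibly through misrouting. Since those also support antigen presentation, the intended route may get undue credit. One intervention can take out two functions that share machinery.

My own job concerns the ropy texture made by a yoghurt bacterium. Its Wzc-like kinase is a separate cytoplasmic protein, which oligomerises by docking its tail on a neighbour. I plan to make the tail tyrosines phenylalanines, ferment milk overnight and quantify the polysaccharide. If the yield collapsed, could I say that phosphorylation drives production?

I'd also be hitting something shared, and could blame the wrong loss. The tail corresponds to Sec22b, phosphate acceptance to the delivery route, and docking to the overlooked endosomes. I might call phosphorylation necessary when assembly was what mattered.

Rescue is a sensible check on the knockdown, but restoring my tyrosines would restore both jobs and separate nothing.

Phenylalanine can resemble the phosphorylated state, probably because either change spoils docking, so my conclusion could be backwards. I don't know that it would be in a dairy strain. I'll keep the native tail and compare the parent with a catalytic lysine-to-alanine kinase, a phosphatase deletion and the double mutant. I'll claim stimulation if the dead kinase makes less, the deletion makes more and the double follows the dead kinase, with a blot showing that the protein is still there.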